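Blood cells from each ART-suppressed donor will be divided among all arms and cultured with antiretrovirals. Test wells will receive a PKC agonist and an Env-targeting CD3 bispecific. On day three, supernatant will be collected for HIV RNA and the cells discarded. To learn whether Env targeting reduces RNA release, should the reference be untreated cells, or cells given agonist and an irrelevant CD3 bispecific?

Differences in reservoir size between people are no obstacle, because each donor supplies every arm. The second reference is a substantial treatment, however, and such references mask effects when they move the outcome in the treatment's direction. Agonist pretreatment can do so in two-stage assays, by lowering some donors' response to re-stimulation.

This protocol ends after one induction, so there is no second response to depress. The agonist supplies the very signal that the bispecific should reduce, and untreated cells would lack that induction. Take the second option.

1. Give both arms the same agonist dose and total bispecific concentration.
2. Harvest replicate cultures together on day three.
3. Report each donor's reduction in RNA release as 100 × (1 − test/reference).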